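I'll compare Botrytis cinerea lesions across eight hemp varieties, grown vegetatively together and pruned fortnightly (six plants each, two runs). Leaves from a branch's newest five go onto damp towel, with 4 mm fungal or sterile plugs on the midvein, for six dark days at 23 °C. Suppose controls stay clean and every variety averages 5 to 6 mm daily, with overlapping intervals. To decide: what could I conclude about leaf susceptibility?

Let's start with what this assay needs from the leaves it is usually run on, such as tomato, bean or lettuce. They must be of comparable age, offer room for a lesion to expand, and stay alive after cutting. We can check hemp against each.

Age could matter, because the newest five leaves aren't equally mature. But we are growing the plants together, pruning them on one schedule and sampling the same window of young vegetative growth. To conceal a substantial varietal difference, age would have to differ systematically between varieties and offset their susceptibility just enough to bring all eight together. That is unlikely. We would more plausibly get some extra scatter, which our intervals already include.

Next comes room. Hemp leaflets are narrow, so lesions can reach the side margins early, but they can keep extending along the midvein. Six days at 5 to 6 mm daily gives 30 to 36 mm, while an expanded central leaflet is usually roughly twice that or longer. Measuring lengthwise, we shouldn't hit a ceiling unless we pick very small leaves.

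Finally, six dark days will weaken some defences, and a mycelial plug is a strong challenge that bypasses spore germination. Clean controls tell us that cutting and storage alone aren't producing the lesions. We are still measuring fungal spread through leaf tissue, although the result applies to these conditions.

We could conclude that young detached leaves of all eight varieties are susceptible to this isolate, with similar lesion expansion and no evidence that any is markedly resistant. Overlapping intervals don't prove equality, so we should report intervals on the differences, as a gap of about 1 mm daily could remain. The result wouldn't establish equal susceptibility to spore infection or to bud rot in flowering plants.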